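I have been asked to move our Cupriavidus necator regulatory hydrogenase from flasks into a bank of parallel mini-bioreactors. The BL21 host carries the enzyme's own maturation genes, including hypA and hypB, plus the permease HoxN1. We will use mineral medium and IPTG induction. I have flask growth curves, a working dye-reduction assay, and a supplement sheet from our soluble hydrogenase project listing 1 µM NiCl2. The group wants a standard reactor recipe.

Copying that sheet could cost me activity, so I need a nickel titration first. For the soluble enzyme in M9 autoinduction, 1 µM suffices even without a permease, and 25–100 µM is useless or harmful. My enzyme, induced with IPTG, can keep improving up to 100 µM despite having one. Enzyme, medium and induction all differ, and which of them matters is unknown.

1. I will estimate demand. At one nickel per catalytic unit, the requirement in µM is yield in mg/L divided by that unit's mass in kDa. Assuming 45 mg/L and roughly 90 kDa gives 0.5 µM. That is only a floor, since BL21 takes up nickel poorly.

2. I will confirm the plasmids. HypA and HypB insert the metal, while HoxN1 brings it in. With the soluble enzyme, heavier dosing partly covers for absent insertion proteins but cannot match a permease. I won't assume those details transfer to mine.

3. I will keep IPTG, which can give active regulatory enzyme, and sample several harvest times to allow for slow maturation. Temperature, feeding and aeration will match across vessels.

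4. Most importantly, I will run 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, with three independent cultures each, spread across reactor runs. I expect growth to suffer at the top dose.

5. I will record cell density and measure H2-dependent dye reduction, handling every sample identically. Specific activity is µmol converted per minute divided by mg protein.

6. I will adopt the smallest dose that reaches the highest activity. If everything is weak, I will revisit induction, harvest and lysis too.

Experience varies between labs, and the support for 100 µM is thin, with little replication and no direct check against 1 µM. Having both in my own reactors will tell me what belongs in the recipe.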